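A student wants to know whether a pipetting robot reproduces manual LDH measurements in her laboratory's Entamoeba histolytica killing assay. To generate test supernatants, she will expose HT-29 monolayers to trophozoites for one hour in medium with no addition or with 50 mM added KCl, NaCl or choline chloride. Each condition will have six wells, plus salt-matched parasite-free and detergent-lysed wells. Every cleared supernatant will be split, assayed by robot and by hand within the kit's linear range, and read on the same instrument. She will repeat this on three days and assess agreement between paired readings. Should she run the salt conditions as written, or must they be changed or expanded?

The comparison is between two aliquots of one cleared supernatant. They have the same monolayer, parasites, salt exposure and clearing step, and they end on the same reader. Their histories diverge only at liquid handling, which is the difference under test.

Adding 50 mM of any of these salts raises osmolarity by roughly 100 mOsm/L, and potassium or choline may have specific effects on the host cells or amoebae. Such effects would matter when assigning a mechanism to altered killing. Here they only change how much LDH is present before the split, so further osmotic or ionic controls would add nothing to the estimate of agreement. Likewise, any effect of salt or parasite proteases on enzyme activity is carried into both aliquots.

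A shared fault could still matter if it made the methods agree artificially. Signal saturation would do so by hiding volume errors, but the readings are restricted to the linear range. A narrow spread of values would also make agreement uninformative, but the parasite-free and detergent-lysed wells supply low and high signals, with parasite-exposed wells expected between them. That span does not depend on the salts changing killing at all.

The remaining possibility is that sample composition affects the robot differently from the hand. These salt concentrations barely alter viscosity. Detergent can change wetting and cause bubbles, but lysed wells belong to the real assay, so a discrepancy there would be a valid finding. Four conditions with six wells on three days give 72 pairs before controls, enough for a useful estimate of bias and scatter across separate runs.

The salt conditions should be run as written, without change or expansion. Confidence is high that this design will show whether the robot reproduces the manual measurements.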